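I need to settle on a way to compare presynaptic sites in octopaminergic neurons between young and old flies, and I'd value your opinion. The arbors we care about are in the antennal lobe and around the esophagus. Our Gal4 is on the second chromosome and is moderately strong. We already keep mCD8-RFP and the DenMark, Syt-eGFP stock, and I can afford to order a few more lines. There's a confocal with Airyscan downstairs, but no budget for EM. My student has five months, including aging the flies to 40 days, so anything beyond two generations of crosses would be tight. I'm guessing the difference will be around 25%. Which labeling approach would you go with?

I'd order UAS-Brp-short-GFP and pair it with your mCD8-RFP. It marks active zones as countable puncta, whereas Syt-eGFP labels vesicle pools and could blur a 25% difference. Your DenMark, Syt-eGFP stock may also give green background in the subesophageal zone, which could pass for output sites near the esophagus.

1. Combine Gal4 with mCD8-RFP in the first cross, then cross those males to Brp-short-GFP, selecting progeny with both colors.
2. Stagger collections so that 5-day and 40-day flies are processed together, starting with 15 to 20 brains per age across three batches. Age twice as many as you need.
3. Image with Airyscan and count blind within the RFP mask, reporting counts and arbor volume for each region.

Pilot young brains while the others age, including reporter-only controls to check background. The reporter may accumulate with age, so order Brp STaR stocks as a backup. STaR labels Brp at endogenous levels, but also needs UAS-FLP.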